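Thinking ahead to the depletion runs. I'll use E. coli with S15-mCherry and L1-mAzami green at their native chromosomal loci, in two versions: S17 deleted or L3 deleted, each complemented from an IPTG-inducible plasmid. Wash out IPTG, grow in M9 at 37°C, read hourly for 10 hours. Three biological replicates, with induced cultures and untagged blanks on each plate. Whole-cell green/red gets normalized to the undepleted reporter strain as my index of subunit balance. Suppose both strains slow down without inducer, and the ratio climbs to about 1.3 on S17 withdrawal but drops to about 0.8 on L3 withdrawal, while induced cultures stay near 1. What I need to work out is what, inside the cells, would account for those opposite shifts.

Whole-cell fluorescence counts tagged protein whether it is free, in a precursor or in a mature ribosome. Blocking assembly therefore changes the ratio only if it changes synthesis or loss of the reporters. Both S15 and L1 bind rRNA directly and, when unbound, repress translation of their own messages. If defective particles are degraded, fewer rRNA sites remain, and the corresponding reporter is made more slowly.

The tags might weaken this feedback and let free protein accumulate. However, a surplus of unassembled S15 would lower green/red on S17 withdrawal, and surplus L1 would raise it on L3 withdrawal. Both are opposite to the supposed results. Some free protein may exist and dampen the shifts, but it is unlikely to generate them.

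Slower growth also gives mCherry more time to mature, which could lower green/red. That could contribute to the 0.8, but it should act in the same direction in both strains and cannot explain the 1.3. The induced cultures argue against an effect of the constructs themselves.

The likeliest explanation is a relative deficit of whichever subunit is being starved. Without S17, 30S assembly stalls, defective particles turn over and S15-mCherry accumulation falls behind L1-mAzami green. Without L3, the corresponding failure of 50S assembly restrains green relative to red. The shifts are modest because old ribosomes persist, growth slows and surviving precursors still fluoresce. The ratio is thus a reasonable directional index of subunit balance, although 1.3 and 0.8 are not exact ratios of mature, functional subunits.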